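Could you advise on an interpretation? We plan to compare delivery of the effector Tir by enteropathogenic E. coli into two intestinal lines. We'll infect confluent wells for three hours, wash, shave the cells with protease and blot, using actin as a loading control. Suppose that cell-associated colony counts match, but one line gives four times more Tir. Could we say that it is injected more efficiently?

Not yet. You would be assigning everything that escapes a treatment to a single route. When two routes lead to the same readout, the favoured one gets credit for both. This happens in DNA-binding assays, where DNA missing from the free band is counted as specifically bound, although some may simply have precipitated with protein.

Your second route is uptake of whole bacteria. The host membrane would shield their Tir from protease even more fully than injected Tir, which exposes a cleavable loop at the cell surface. A line that takes in more bacteria could thus look more injectable, and send you hunting for a delivery factor that doesn't exist.

Matching attachment cannot establish that a protected band measures injection. With ExoS from Pseudomonas, another mainly extracellular organism, uptake can vary severalfold between lines and the band can vary with it. That link is correlative, and for Tir it is only a suspicion. Your colony counts can't test it, since they combine attached and engulfed bacteria.

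Infect slides under the blot's conditions. Stain surface bacteria, then fix, permeabilize and stain all bacteria in a second colour. Score internal and external bacteria in about 150 cells per condition, across independent experiments. If uptake is similar or negligible, your reading is reasonable. If it also differs about fourfold, report greater cell-associated Tir alongside greater internalization.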